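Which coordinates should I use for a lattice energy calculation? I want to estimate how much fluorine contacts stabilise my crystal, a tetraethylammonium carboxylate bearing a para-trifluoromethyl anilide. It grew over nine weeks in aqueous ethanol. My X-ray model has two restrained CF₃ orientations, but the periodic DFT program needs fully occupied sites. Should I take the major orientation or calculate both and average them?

Best answer: First confirm that there are any fluorine contacts. Weeks in wet ethanol can turn such a CF₃ into COOH, though how often is unknown. Both calculations would then describe the wrong molecule and miss strong hydrogen bonds.

Delete the fluorines, refine, and view the difference density. A flat carbon with two neighbours near 1.21 and 1.31 Å indicates an acid. Also examine your mother liquor by high-resolution mass spectrometry for an anion 23.998 Da below the parent. If both point to conversion, rebuild with oxygens before computing anything. If CF₃ survives, calculate each orientation.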